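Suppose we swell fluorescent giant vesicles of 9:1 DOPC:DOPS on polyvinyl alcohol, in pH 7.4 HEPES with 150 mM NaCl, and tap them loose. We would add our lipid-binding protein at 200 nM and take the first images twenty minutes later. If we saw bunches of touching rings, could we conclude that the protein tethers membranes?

You would be crediting a treatment with joining objects that began life as neighbours. Whatever grows crowded on a surface may leave it in groups, so contact can predate the treatment.

Pure DOPC at your salt concentration swells as packed hemispheres fixed to the film, and tapping, which frees singles in low salt, releases just the bunches you describe. Charged DOPS may change this, but you risk calling an inactive protein a tether.

Establish first that you start with single vesicles. Deposit only about 1.3 µg/cm² of lipid, swell in 1 ml, and gently pipette 200 µl up and down just over the film, with no tapping or sonication. Count single, clustered and defective vesicles against a tapped chamber, which should show whether your mixture behaves like DOPC. Then split a well-separated harvest, and compare added protein with added buffer.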